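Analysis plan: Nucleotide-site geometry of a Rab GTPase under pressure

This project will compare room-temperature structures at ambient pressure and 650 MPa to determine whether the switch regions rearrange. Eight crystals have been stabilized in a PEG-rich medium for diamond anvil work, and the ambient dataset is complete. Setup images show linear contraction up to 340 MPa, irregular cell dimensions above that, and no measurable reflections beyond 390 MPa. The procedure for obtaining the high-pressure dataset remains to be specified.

Compressing directly and equilibrating at 650 MPa would be conventional, but that places the wait after order has been lost, probably through mixed conformers at a transition. We will instead incubate each fresh crystal near 260 MPa for 12–16 hours, retain it even if diffraction weakens, and only then proceed to the target. We will not treat 390 MPa as the crystals' limit. Because this schedule has little precedent, we will judge it by whether reflections persist past that pressure, and revise the incubation's length or pressure if they do not.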